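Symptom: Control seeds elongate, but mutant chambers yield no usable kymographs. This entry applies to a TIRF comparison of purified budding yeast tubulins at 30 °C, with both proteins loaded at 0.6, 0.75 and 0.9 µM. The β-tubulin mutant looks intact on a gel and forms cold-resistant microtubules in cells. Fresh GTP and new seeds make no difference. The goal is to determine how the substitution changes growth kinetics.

Possible cause: The mutant assembles so readily that control concentrations exceed its working range. Replacing reagents will not correct this.

Remedy:

1. Dilute the pure mutant in steps from 0.9 to roughly 0.1 µM. Continue past the point where wild type stops growing, because the mutant may become measurable only there.
2. If seeds elongate, measure rates at several workable concentrations. Fit each protein to v = kC − b and compare the slopes, which reflect apparent on-rates, even if the ranges never meet.
3. If no dilution succeeds, combine 0.3, 0.375 and 0.45 µM of each protein. Pair these blends with pure wild type at 0.6, 0.75 and 0.9 µM.
4. Verify that wild type alone does not grow at 0.45 µM. An inert mutant would then leave the blends without growth too.

Cautions: Do not choose loadings from b/k, which can lie far below any usable concentration. Label blend rates as such, and confirm them independently, because support for blending is limited. To investigate persistently bare seeds, spin down a warmed reaction and look for polymer or aggregates.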